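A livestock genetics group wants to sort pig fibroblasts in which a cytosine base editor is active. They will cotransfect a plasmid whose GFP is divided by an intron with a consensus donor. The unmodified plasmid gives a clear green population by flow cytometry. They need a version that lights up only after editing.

Start with both donor bases changed, arranged so that the editor repairs one. This follows from how fluorescence accumulates: signal scales roughly as plasmid copies times the fraction of transcripts correctly spliced. Copies are plentiful, and consensus flanks probably preserve U1 pairing after one donor change, so a single mutant would send unedited cells into the collection tube. Two hits bring signal to background. The useful switch therefore runs from two hits to one. Pig cells may differ, so first transfect both cloned states without editor and confirm dark versus green.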